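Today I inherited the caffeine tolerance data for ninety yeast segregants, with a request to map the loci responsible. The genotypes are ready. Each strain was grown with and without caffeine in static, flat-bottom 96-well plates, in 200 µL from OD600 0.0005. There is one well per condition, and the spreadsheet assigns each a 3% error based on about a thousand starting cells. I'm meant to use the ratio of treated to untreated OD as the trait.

A map made straight from these ratios would treat accidents of colony position as strain differences, and could miss real loci in the noise. The 3% covers only the number of cells delivered. Yeast seeded this sparsely settle and grow as separate islands, and the reader sees just part of each floor. Even identical wells can therefore disagree, and single wells can't tell me by how much.

I need a repeatable trait first. I'll grow both parents at 0.0005, 0.003, 0.01 and 0.03, with four wells per density, with and without caffeine. Including the old density will show me its scatter on our reader. After a day I'll inspect the floors, including treated wells that grew, and take the lowest density with unbroken lawns and superimposed curves. I expect about 0.01, though that isn't guaranteed.

If it holds, I'll redo the segregants in replicate, gently mixing 100 µL of log-phase cells at 0.02 with 100 µL of double-strength caffeine or plain medium. I'll take all ODs when the untreated reference parent leaves exponential growth, and map those ratios.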